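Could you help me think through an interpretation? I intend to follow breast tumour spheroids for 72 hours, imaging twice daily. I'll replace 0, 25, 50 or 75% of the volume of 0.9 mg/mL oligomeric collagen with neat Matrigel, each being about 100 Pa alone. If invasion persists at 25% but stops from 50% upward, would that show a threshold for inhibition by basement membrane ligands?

In a replacement series, every addition is also a subtraction. When the thing subtracted is a load-bearing network, the mechanical loss is disproportionate, because the strands that remain have fewer neighbours to join.

As your ligands rise, collagen falls to 0.68, 0.45 and 0.23 mg/mL. Cells might stop invading for want of continuous fibres to grip, and you would be calling that an inhibitory signal.

In fact, your supposed threshold sits just where the material changes. Expect G′ to be preserved at about 25% Matrigel and lower than in either pure gel at 50–75%, with fewer, shorter fibrils. Dilution and broken connectivity probably overwhelm any reinforcement. The result therefore couldn't separate ligands from stiffness or architecture.

I'd add a series held at 0.9 mg/mL final collagen, which needs a neutralised stock of at least 3.6 mg/mL. Measure G′ in triplicate, as these gels may stiffen, and inspect branching by confocal reflection before attributing anything to ligands.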